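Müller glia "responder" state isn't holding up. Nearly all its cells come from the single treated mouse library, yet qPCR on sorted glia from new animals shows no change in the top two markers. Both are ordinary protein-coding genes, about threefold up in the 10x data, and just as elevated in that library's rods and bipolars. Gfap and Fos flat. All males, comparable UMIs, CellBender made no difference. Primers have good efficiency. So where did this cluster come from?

Most likely it came from that particular library. The same rise in rods and bipolars, flat Gfap and Fos, and negative qPCR in new animals all point to a sample-wide difference that clustering turned into a state. I'd believe the qPCR.

First check whether your markers are Cmss1 and Cdk8, or perhaps Lars2 or Camk1d. These ordinary coding genes can rise across all cell types in one library, possibly because rRNA-like reads get assigned to them. Different references or intron settings can also create counting artifacts. Otherwise, my next suspect is genotype. A regulatory or copy number variant can easily shift expression threefold across cell types, especially in a mixed background or around a transgene. Third is that animal's condition at collection, since time of day, light exposure and stress affect the whole retina. CellBender wouldn't be expected to fix any of these.

To separate them, compare the Cell Ranger run settings, then list the genes that change about twofold or more in the same direction in all three cell types with their chromosomal positions, and open your two markers in IGV. Neighboring genes, or SNPs found only in the treated library, favor genotype, which you can confirm by strain typing any leftover tissue. Accompanying shifts in Dbp, Nr1d1, Per2 or Fkbp5 favor timing or stress. A narrow pileup over a repeat or intron suggests a counting artifact. Check too that your primers measure the transcript those reads come from, as a mismatch is the main reason to doubt the qPCR.

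Reprocess the libraries identically if they differed, remove the shared genes from the variable features along with Cmss1, Cdk8, Gm42418 and Malat1, and recluster the glia. If the cluster dissolves, drop the responder label and distrust those genes in differential expression too. If a glia-specific signature remains, test it by RNAscope, which can reveal a small subset that sorted-cell qPCR would dilute.

Whether the treatment affects Müller glia is still open. I'd confirm that it reached the retina, then do bulk RNA-seq on sorted glia from four or five littermates per group, collected at the same time of day. Your leftover qPCR RNA may already be enough.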